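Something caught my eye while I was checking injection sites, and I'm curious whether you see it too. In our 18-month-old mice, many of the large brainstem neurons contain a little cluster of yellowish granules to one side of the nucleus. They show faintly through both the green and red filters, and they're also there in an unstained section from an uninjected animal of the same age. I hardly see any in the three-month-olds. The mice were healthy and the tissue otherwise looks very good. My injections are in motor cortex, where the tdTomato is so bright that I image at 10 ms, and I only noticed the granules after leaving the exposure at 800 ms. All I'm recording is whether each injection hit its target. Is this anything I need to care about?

No, that sounds like ordinary lipofuscin, and it won't affect your injection checks. It's a pigment made of oxidised protein and lipid that builds up in the lysosomes of long-lived cells. Large brainstem neurons collect plenty of it, often in a cluster to one side of the nucleus, and it's expected in healthy 18-month-old mice.

You've already made the comparisons I would have suggested. The granules appear through both filters, which fits lipofuscin's broad fluorescence, and they're scarce in young animals. Their presence in an unstained section from an uninjected mouse also rules out your injection or staining as the source.

You noticed them because 800 ms is 80 times your usual exposure. At 10 ms they should contribute next to nothing beside the tdTomato, so go back to that setting and carry on scoring. There's no need for quenching or extra controls.

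It would only matter if you later looked for faint labelling in these old brains, such as sparse cortical terminals in the brainstem. In that case, check the green channel, where lipofuscin will show up and tdTomato should be largely absent.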